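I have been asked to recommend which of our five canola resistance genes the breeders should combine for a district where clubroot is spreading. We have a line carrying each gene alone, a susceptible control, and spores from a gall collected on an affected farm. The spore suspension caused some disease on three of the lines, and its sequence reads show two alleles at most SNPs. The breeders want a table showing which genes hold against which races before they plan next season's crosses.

First I need several uniform isolates, each raised from all the spores in one intact, washed host cell. The bulk suspension blends genotypes, so its apparent race may match none of its members. Lone spores would separate them, but most such inoculations fail. A cell carries thousands of spores and usually establishes. That sounds like another mixture, yet the resulting isolate is usually nearly pure, probably because one genotype dominates each cell.

I will propagate the sample on susceptible canola for about five weeks at 20°C, harvesting when sections show mature, packed spores and no decay. Some tissue goes aside for parental DNA. The rest gets chopped and shaken gently in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature.

Under the inverted microscope I will pick sharply outlined, spore-filled cells, rejecting any that leak or have internal boundaries. Each passes through fresh water drops until I see no loose spores. I will then vortex it gently with small beads in 100 µL of water for about 12 minutes and apply it to three six-day-old susceptible seedlings in its own pot.

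After five weeks, I will screen every isolate with SNP markers that show both alleles in the parent. Then I will sequence purified spores from parent and isolates to at least 40×, using identical filters of depth at least 10 and minor-allele frequency at least 5%. Mixed SNPs divided by all called SNPs should be about 1% or less, and anything higher needs re-isolation.

Only verified isolates go onto the five lines and the control. The table will show each isolate separately, so the breeders can choose genes that together cover the races found. I will note that rare genotypes can be missed and that one gall cannot speak for a district.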